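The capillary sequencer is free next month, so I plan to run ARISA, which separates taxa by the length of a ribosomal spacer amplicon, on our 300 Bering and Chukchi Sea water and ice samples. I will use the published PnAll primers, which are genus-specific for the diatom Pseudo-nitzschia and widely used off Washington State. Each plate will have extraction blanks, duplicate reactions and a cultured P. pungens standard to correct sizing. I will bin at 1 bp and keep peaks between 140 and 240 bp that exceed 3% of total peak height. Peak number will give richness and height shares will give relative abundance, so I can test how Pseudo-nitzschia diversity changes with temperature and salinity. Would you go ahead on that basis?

The PnAll primers earned their reputation in temperate water, so their specificity reflects the diatoms they encountered there. ARISA reports only length, and any other organism that amplifies within the window is counted as Pseudo-nitzschia. Bering and Chukchi samples, especially ice and ice-edge water, are often rich in Fragilariopsis, a very close relative. Primer sites conserved across all of Pseudo-nitzschia could well be conserved in that genus too, with a spacer of similar length.

The controls would not reveal this. Blanks would stay clean, duplicates would agree and P. pungens would size correctly. A foreign peak would add to richness, shrink every true share and possibly push real peaks below 3%. Because Fragilariopsis is often abundant in cold, ice-influenced water, the error would follow temperature and salinity and could create the very trend being tested.

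Sizing drift matters less, since the standard corrects shifts between plates and duplicates expose unstable bins. Ribosomal copy number differs among species, so height shares are not cell shares, but a roughly consistent bias still allows comparison among samples. Length is also an imperfect label, because species can share a size and one species can give two peaks. That is tolerable if richness is understood as fragment richness, provided the fragments belong to the right genus.

The run should therefore wait for one check. Sequence PnAll amplicons from about a dozen samples spanning ice, cold or freshened water and warmer open water, and match each fragment length to its source. Then retain only lengths confirmed as Pseudo-nitzschia, recalculating the threshold and shares on those peaks. If important lengths are shared with other genera, the survey will need amplicon sequencing instead. Off-target amplification seems more likely than not in the ice samples, though its extent is uncertain, and next month's slot is best used once the peaks have identities.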